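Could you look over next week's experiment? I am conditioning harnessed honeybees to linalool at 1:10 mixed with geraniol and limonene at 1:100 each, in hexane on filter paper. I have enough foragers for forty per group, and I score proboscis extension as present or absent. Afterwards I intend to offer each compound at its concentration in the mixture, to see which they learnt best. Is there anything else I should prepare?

Yes, make up all three at 1:1000, 1:100 and 1:10. A bee can do no more than extend, and a strong puff can make her do so even when her memory is faint, so your plan risks a false tie. Expect any separation at 1:1000, ten times weaker than your minor compounds.

Test from weakest to strongest, shuffling compounds within each level, with briefly rewarded blend trials between tests. Check that other bees can learn and distinguish them at 1:1000. That level has narrow support, so try a small batch first and go lower if everything still ties.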